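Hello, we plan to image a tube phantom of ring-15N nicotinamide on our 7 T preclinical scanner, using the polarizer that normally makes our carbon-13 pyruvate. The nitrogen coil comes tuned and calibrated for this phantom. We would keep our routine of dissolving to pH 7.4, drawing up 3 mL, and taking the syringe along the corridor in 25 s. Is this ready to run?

With a new nucleus people usually question the coil, but yours is already calibrated for the load.

My hesitation is that you are borrowing a delivery routine from another molecule. How well a stored signal tolerates transport depends on the chemistry around it, and two compounds that both last well inside a magnet can behave very differently outside it.

Your corridor is harmless enough for pyruvate. Neutral nicotinamide, however, can have a low-field T1 of just a few seconds, for which proton exchange at the ring is the suspected reason. You might get an empty image and spend days debugging the sequence. Results are mixed between labs, so treat this as a risk to test on your equipment.

A phantom can stay alkaline, which makes the change easy. Prepare ordinary water with 40 mM Tris, 0.2 g/L EDTA and around 0.15 M NaOH, adjusted to pH 13, and use containers that tolerate it. At pH 12–13 the signal can survive without a protective additive or carrier magnet. Go that high even though the pKa is 3.35, since mild base gives a shorter lifetime. Don't substitute D2O, which leaves neutral transfer unrescued and can diminish both T1 and polarization in base. Before booking the imaging, take one simple spectrum after a neutral delivery and one after an alkaline delivery, measure each final pH, and proceed with the condition that gives a strong peak.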